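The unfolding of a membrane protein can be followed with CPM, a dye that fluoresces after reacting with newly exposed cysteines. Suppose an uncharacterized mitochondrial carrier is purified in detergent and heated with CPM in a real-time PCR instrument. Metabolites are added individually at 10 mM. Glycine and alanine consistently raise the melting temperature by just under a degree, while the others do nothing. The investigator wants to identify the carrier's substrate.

Most people would first repeat the melts and propose a preference for small amino acids. However, 10 mM glycine or alanine can nonspecifically stabilize carriers by roughly 0.5–1°C. Repeatability, chemical resemblance and inactive neighboring compounds cannot exclude this.

Instead, test both hits at 10 and 50 mM on the target and several carriers with known, unrelated substrates, under matched conditions. Subtract each protein's own compound-free melting temperature. Shared stabilization is probably nonspecific. A shift confined to the target supports binding and justifies a transport assay.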